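You mutate the surface through which BRAF kinase molecules pair, a drug's effect vanishes, and you conclude that the effect needs pairing. That is too quick. The mutation also weakens binding of certain inhibitors, so perhaps too little drug was bound.

Or you change phosphate-accepting residues to alanine, lose a function, and credit the phosphates. But those substitutions can themselves weaken a partner's docking, probably by removing contacts beside its motif. Each time, one edit has done two things, and you have counted one.

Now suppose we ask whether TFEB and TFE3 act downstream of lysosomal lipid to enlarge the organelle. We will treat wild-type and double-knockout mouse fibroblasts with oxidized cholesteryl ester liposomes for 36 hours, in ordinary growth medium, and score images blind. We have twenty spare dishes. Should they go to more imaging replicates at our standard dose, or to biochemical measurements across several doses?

Again we are trusting a mutant to be normal at an earlier step, and any loss there will be charged to the later one. The drug had to bind, the partner had to dock, and our liposomes have to get in. If they don't, small lysosomes will persuade us of a downstream role that may not exist.

And these knockouts can take up less, even with plenty of nutrients: less dextran, and no measurable extra cholesterol from liposomes. They may look protected because they were barely exposed. The picture varies between labs, so find out in your own cells.

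Take the second option, and do it first. Wash the cells and measure cholesterol per milligram of protein, subtracting the vehicle value. Go to higher doses in the knockout, watching for vehicle toxicity. Then keep the 36 hours fixed, and image each line at whichever concentration gives the same internal load.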